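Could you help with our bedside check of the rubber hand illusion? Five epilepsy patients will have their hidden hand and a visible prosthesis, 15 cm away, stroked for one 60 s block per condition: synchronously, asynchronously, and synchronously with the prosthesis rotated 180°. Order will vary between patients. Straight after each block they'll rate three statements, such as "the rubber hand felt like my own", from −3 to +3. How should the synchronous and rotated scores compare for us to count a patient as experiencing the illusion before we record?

Synchronous stroking of a naturally aligned hand should produce ownership, whereas rotating it 180° usually abolishes the feeling. A patient might agree just to please you, but that tendency should also lift the rotated ratings, since the stroking and statements are identical. To fake a difference, they would need to guess which block should work, so keep your wording neutral. Varying the order also helps.

Average the three ratings for each block, assuming all three describe the illusion. Count a patient as experiencing it if the synchronous mean is at least +1 and exceeds the rotated mean by at least 1 point, a practical cutoff, with a similar drop for asynchronous stroking.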